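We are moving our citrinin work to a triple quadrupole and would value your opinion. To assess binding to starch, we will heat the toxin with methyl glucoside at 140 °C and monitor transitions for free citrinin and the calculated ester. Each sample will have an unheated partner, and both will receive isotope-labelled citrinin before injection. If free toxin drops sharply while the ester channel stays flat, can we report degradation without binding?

Most people would ask whether source fouling caused the drop, but your labelled standard corrects for changing response. My concern is that you would be claiming absence from a replacement material, viewed through preselected channels. Such a test misses products that only the real material forms, along with any of unexpected mass. Your glucoside creates the first gap and your transition list the second, so you could dismiss binding without having tested it.

Citrinin disappears in heated methyl glucoside with barely a trace of identifiable conjugate, and why is still an open question. It does give conjugates with starch, but the readily detected ones have lost CO₂ in addition to water, so an intact-ester channel would miss those too.

Dry 200 µg citrinin onto 100 mg soluble starch and heat for an hour at 140 °C. Digest for 30 minutes at 95 °C with 100 µL heat-stable α-amylase in 2 mL water. Develop transitions from precursor m/z 369.2 in that digest, trying fragment 207.1 first, and examine 531.2 too. Since unit resolution is less selective, include both single-ingredient controls and have one digest checked for 369.154 at high resolution.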